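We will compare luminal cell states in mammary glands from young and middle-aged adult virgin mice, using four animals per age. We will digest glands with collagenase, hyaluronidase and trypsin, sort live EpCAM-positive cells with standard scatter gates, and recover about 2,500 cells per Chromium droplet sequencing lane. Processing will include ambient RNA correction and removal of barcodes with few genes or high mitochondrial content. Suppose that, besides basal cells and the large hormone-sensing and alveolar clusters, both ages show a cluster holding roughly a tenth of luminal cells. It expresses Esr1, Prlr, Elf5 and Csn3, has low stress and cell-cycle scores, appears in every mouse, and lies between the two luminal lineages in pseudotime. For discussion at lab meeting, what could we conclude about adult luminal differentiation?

Esr1 and Prlr mark hormone-sensing cells, while Elf5 and Csn3 mark the alveolar lineage. A barcode carrying all four could be an intermediate cell, but it could also contain one cell of each kind. Pseudotime cannot separate these explanations, because a mixture of two profiles naturally falls between them.

Ambient RNA seems an unlikely cause, since it spreads across droplets and is being corrected. Low stress and cell-cycle scores likewise argue against a cluster created by digestion stress or proliferation. Chance co-encapsulation also falls short. Recovering 2,500 cells gives about two percent doublets, and at most half would pair the two luminal types, yielding roughly one percent against the observed ten.

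That calculation, however, assumes cells enter droplets independently. Hormone-sensing and alveolar cells are neighbors joined by tight junctions and desmosomes, and pairs that survive digestion travel together however lightly the lane is loaded. Trypsin and scatter gating reduce such pairs, but compact ones can pass. They would be live, EpCAM-positive and rich in genes, so the stated filters would keep them. They would also recur in every mouse at both ages, because the anatomy and preparation are shared.

The explanations do predict different things. Pairs should tend to contain more RNA and carry both complete programs, with no genes of their own. A true intermediate could have distinctive markers, and must show both programs within one cell boundary in undissociated tissue. Even that would establish a mixed state without demonstrating movement between lineages.

At lab meeting, I would say that the data support two main luminal lineages plus an unresolved mixed cluster. I consider attached pairs a serious risk, though I cannot tell how much of the cluster they explain, and I am sure these data alone do not establish a progenitor or transition. Before naming a new state, I would compare it with simulated doublets and look for Esr1 and Elf5 transcripts together in membrane-outlined cells in intact sections.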